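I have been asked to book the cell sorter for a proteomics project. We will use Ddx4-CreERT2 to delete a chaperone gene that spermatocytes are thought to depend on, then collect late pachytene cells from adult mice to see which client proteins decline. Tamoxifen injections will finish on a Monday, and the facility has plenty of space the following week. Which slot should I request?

I should provisionally request Wednesday, day 2, and run a pilot before dosing the cohort. Next week could be too late. After Hnrnpa2b1 deletion, spermatocytes are mostly depleted on day 2, but they die by apoptosis, leaving scarcely any late pachytene cells and a mainly protein-positive pachytene pool on day 6. I can't assume our chaperone keeps that pace. I'll stain knockout and tamoxifen-treated control sections on days 0, 2, 4 and 6, counting targets and scoring chaperone loss by stage. Then I'll confirm the earliest slot with enough cells, most of them depleted.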